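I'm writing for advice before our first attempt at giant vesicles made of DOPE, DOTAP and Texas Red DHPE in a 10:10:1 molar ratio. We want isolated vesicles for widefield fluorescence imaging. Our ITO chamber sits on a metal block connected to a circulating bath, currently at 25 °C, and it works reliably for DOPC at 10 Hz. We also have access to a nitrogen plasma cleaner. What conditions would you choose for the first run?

Turn the bath down until the chamber itself reads 3 ± 1 °C, and swell there for three hours. Your headgroup label is almost 5 mol% of the lipid, enough to favor nonlamellar structures at 25 °C. These probably hinder bilayer separation despite the fluid chains, so plasma and a stronger field alone should yield next to nothing usable.

Prepare plasma-cleaned slides with about 15 µL of the mixture at 1 mg/mL in chloroform, and give them 15 minutes in vacuum. Use 150 mM sucrose and a 1 mm spacer. Over several chilled runs, raise the amplitude from your DOPC value while noting vesicle number and size.

For viewing, incubate the coverslip with 1 mg/mL avidin for 10 minutes and wash it. Dilute the harvest into isosmotic glucose, wait half an hour at 20 °C, and score only the settled vesicles. Brighter domains and still contours are acceptable.

Treat 3 °C as an empirical starting point. If nothing reaches the coverslip, recheck the chamber temperature first, since it can sit well above the bath's setpoint.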